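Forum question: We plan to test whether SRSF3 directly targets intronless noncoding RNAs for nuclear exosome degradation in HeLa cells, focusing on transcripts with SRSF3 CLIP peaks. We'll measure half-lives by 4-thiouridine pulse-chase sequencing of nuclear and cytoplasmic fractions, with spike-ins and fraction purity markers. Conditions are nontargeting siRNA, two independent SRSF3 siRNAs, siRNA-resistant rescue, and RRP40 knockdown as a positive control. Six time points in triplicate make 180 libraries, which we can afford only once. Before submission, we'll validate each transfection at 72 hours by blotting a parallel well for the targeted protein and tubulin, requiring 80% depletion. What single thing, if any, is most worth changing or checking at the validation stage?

Your design already covers most of the usual failures. Two siRNAs and a rescue address off-target effects, spike-ins handle normalization, and measuring both fractions with purity markers helps separate altered export from decay. RRP40 knockdown identifies the exosome-sensitive transcripts. A parallel well is also a reasonable proxy for depletion if it receives the same transfection mix.

The harder issue is the word "directly". SRSF3 regulates the splicing, polyadenylation and export of many mRNAs, and 72 hours is long enough for their protein products to change. If one of those is an exosome subunit or adaptor, losing SRSF3 could weaken nuclear decay generally. Your transcripts would then be stabilized by both siRNAs, restored by the rescue and similarly stabilized by RRP40 knockdown, exactly as under direct targeting. Their lack of introns doesn't protect you, because the decay machinery is itself made from spliced mRNAs.

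Could the sequencing resolve this afterwards? Exosome substrates without CLIP peaks would help, but peak detection favours abundant RNAs, and bound and unbound transcripts may use different adaptors. Loss of one adaptor could therefore look like selectivity for SRSF3 binding. I don't know that SRSF3 depletion lowers these proteins in your cells, but blotting only the target and tubulin cannot reveal it, and you have just one run.

The change I would make is to probe the control, SRSF3 knockdown and rescue lysates for the nuclear decay machinery before committing the libraries. Use the RRP40 antibody you already have, plus RRP6, DIS3, MTR4 and the adaptor components ZCCHC8, RBM7 and ZFC3H1. If their levels hold, proceed with the most obvious indirect explanation made much less likely. If any falls, move to a shorter depletion that spares it, because otherwise you run a serious risk of spending 180 libraries on a secondary decay defect.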